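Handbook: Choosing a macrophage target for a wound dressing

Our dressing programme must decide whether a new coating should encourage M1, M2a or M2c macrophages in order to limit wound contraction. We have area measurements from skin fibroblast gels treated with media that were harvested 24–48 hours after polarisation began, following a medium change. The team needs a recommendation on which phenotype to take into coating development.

Most people would rank the existing gel areas and, if they were similar, decide that phenotype is unimportant. However, the medium change can remove the brief M1 cytokine release that separates the subsets, so a useful target could be dropped. Establish the ranking as follows.

1. Repeat polarisation in three or more independent batches. Harvest at 24 hours, spin and freeze at −80°C. This step matters most because it captures the early output.
2. Supply agent-free medium and harvest again at 48 hours. Quantify TNF-α, IL-1β, IL-18, IL-8, MCP-1, TGF-β, IL-12 and the polarising cytokines in both harvests, considering IL-6 for primary cells. Your existing ranking may stand if the distinguishing signals remain.
3. If they are lost, formulate a recombinant blend for each phenotype at its mean early levels. Exclude the polarising agents, whose direct effects would distort the ranking.
4. Incubate each set of agents in cell-free medium for 24 hours, so that controls reflect their decay.
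5. Give polymerised gels plain medium, early medium, agents, blend, or blend with agents. Comparing agents with early medium reveals whether carryover could explain its activity.
6. Hold serum constant within comparisons and try blends at 2.5% and 10%. Favour 2.5%, since more serum can mask effects.
7. Photograph at 24, 48 and 72 hours, because differences may emerge late. Percentage compaction is 100 × (1 − area/initial area).
8. Require the blend with agents to approximate early medium. Otherwise, look for missing factors or incorrect active doses before choosing anything.
9. Rank the validated blends alone, and shortlist the phenotype giving the least compaction.

Treat the choice as provisional. Support for this approach is narrow, and blends lack vesicles, lipids, unmeasured proteins and two-way signalling, so confirm the choice with cells on the coating.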